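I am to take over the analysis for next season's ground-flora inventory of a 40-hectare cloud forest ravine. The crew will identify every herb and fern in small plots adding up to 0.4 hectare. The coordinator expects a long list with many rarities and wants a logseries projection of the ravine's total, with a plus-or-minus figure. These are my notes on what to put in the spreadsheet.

The projection is easy. With s species among n plants, I solve s = α ln(1 + n/α), define ω = aα/n and get S = α ln(1 + A/ω), using a = 0.4 and A = 40.

The plus-or-minus needs more thought. My instinct is to reach for Fisher's variance, but we will see only a hundredth of the ravine. At that fraction, the estimate really varies about three to five times as much as his standard error says, even in an ideal logseries community. My supposed 95% limits would contain the truth less than half the time.

So I need columns for U = S − s, x = a/(a + ω) and X = A/(A + ω), feeding the area-based variance:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

That gives about the advertised coverage when the model holds. Since it is an approximation, I'll also refit about 1,000 samples simulated from the fitted model and adopt their interval if it is wider.

Ferns grow in patches, and coverage under clumping is unproven, which deserves a sentence in the report. I'll give the coordinator S ± 1.96√Var(S), described as conditional on a logseries throughout the ravine.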